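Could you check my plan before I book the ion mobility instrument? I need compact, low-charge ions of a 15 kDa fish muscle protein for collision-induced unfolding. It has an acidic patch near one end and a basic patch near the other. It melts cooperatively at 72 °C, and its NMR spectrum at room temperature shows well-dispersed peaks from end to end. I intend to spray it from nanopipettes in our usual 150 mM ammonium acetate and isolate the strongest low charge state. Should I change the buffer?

Keep your buffer. Ionic strength becomes a concern when a disordered chain is held compact by attraction between oppositely charged regions. Dissolved ions, including ammonium acetate, screen that attraction and shift the sprayed population towards extended, highly charged forms. Your cooperative melt and dispersed NMR peaks show a stable fold throughout, so the charged patches are not what holds this protein together. Spray in 150 mM ammonium acetate with gentle source settings, confirm that your chosen charge state has a compact mobility peak, and run the collision voltage ramp as planned.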